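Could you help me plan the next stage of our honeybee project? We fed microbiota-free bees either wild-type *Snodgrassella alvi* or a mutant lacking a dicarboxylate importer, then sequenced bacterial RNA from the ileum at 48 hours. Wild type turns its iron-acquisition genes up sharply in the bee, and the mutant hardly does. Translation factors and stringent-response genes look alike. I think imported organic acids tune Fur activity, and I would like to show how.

Before working on Fur, find out whether the mutant can switch on any gene at 48 hours. Carbon-starved cells may have gone quiet and simply missed the iron response. Your translation and stringent-response genes could still look normal, because sequencing gives proportions rather than production rates.

1. Build an IPTG-inducible fluorescent reporter into each strain and check induction in culture.
2. Feed IPTG or vehicle to one set of bees soon after colonization and another at 48 hours. Choose the briefest exposure that distinguishes wild type from vehicle.
3. Identify all bacteria with a second label and score, per bee, the fraction above the vehicle threshold. Judge against wild type at that time, since only a minority may respond.
4. Plate ileums in parallel to exclude death.

An early response shows that IPTG reaches the mutant and the reporter works. Losing it later, while cells remain viable and wild type responds, indicates quiescence. Keeping it justifies your Fur experiments.

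This behavior is documented in one species in cultured macrophages, so in bees it needs testing. Meanwhile, report only reduced iron-gene expression.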